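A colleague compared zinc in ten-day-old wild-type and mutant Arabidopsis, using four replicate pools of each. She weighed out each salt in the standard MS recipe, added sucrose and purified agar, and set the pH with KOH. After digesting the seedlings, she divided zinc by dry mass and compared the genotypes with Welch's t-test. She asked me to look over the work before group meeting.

Her comparison is sound. Zinc results on MS need a second look when the plates come from a commercial premix, because some products contain citrate. That chelator can reduce seedling iron and shift zinc more in one genotype than in another. She weighed out the standard salts herself, however, and none of her additions supplies citrate. There is no reason to remake the plates. She should present the mutant-to-control ratio with its confidence interval and her test, stating the recipe and the age at harvest.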